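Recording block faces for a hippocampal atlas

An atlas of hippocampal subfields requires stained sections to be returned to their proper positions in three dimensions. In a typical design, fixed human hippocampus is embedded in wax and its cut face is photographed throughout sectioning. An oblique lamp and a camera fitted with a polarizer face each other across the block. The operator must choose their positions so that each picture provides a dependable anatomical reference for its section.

Keep the polarizer passing s-polarized light, and raise the lamp a few degrees from Brewster's angle, about 57° from the normal for paraffin, leaving the camera there. This gives usable hippocampal images. In human neocortex, exact alignment gives faint contrast and strong stripes, while the offset improves contrast and reverses gray and white matter brightness. The gain could come from escaping a polarized reflection that overwhelms the tissue signal or, just as plausibly, from dodging everyday glare. Excessive offsets can reveal buried tissue, so settle on the smallest that shows the anatomy and accept residual stripes.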